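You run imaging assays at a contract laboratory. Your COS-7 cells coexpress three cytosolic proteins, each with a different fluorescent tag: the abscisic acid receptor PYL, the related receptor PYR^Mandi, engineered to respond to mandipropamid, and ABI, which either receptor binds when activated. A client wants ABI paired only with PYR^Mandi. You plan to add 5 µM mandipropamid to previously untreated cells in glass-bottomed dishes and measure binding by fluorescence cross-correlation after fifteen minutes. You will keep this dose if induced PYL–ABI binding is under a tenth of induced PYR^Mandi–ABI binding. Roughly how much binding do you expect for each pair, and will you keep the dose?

Your ratio depends mainly on whether mandipropamid can activate the unmodified receptor. PYR^Mandi responds because its binding pocket was reshaped by several substitutions to accommodate a compound quite unlike abscisic acid. PYL lacks those changes, so their relatedness gives little reason to expect activation at 5 µM. That dose should be near saturation for the engineered receptor, and fifteen minutes is ample for such a lipophilic molecule to enter cells.

PYL could also appear bound without responding to the drug. Your cells have had no abscisic acid, however, so there is no earlier treatment to persist, and traces from cells or serum should be too low to matter. Any basal association caused by overexpression is present before dosing and does not count as induced binding. Glass-bottomed dishes add no obvious source of agonist.

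A less direct route would be for PYL to ride along with PYR^Mandi, since receptors in this family can dimerise. But the dimer interface overlaps the surface that binds ABI, so an activated receptor gives up its partner to engage the phosphatase. Bridging should therefore be negligible. Competition for ABI would, if anything, favour the pair your client wants.

The measurement will understate the true binding, because some fluorescent tags are dark, detection volumes overlap imperfectly and excess protein remains unpaired. Even strong association may thus give a relative cross-correlation well below one. Spectral bleed-through can raise the baseline, but ordinary channel correction and subtraction of the untreated value address that, and neither effect should bring the two induced signals close together.

Expect strong induced PYR^Mandi–ABI binding, roughly 0.3 to 0.5 in relative cross-correlation, and induced PYL–ABI binding indistinguishable from zero, at most a few percent of that. I am confident about the selectivity, though less sure of the absolute amplitude, which depends on tags and expression. Keep 5 µM and the fifteen-minute reading.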